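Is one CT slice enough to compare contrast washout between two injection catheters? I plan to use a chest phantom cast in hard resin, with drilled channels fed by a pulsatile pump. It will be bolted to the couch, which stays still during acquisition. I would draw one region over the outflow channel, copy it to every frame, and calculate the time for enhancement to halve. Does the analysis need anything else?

Copying one region across frames is standard, and its weakness appears when anatomy slides through the plane. In ventilated pigs on contrast-enhanced CT, for example, mid-lung tissue is denser towards the head, so breathing motion probably obscures some of the inspiratory density drop. That varies by lab, and people scanning pigs should inspect neighbouring slices. Your hard resin block is bolted down, however, so every frame shows the same stretch of channel, however the pump pulses. Keep your single region, subtract its pre-contrast value, and compare the half-times directly.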